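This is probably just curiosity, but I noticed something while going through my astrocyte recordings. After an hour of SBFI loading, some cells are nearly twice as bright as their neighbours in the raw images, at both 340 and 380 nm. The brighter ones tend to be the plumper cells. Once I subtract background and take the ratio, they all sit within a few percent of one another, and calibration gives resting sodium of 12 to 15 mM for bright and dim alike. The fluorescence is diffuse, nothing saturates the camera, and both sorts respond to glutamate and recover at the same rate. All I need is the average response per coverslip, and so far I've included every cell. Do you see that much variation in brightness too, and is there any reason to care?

A twofold spread in brightness is normal with SBFI, and nothing you describe is a reason to care. Keep including the bright and dim cells alike.

Raw intensity depends on how much dye lies in the light path. On a widefield microscope, a plump astrocyte has more cytoplasm above each pixel than a flat one, so it looks brighter even at the same dye concentration. Cells also differ in how well they take up the AM ester, cleave it and retain the dye. These effects scale the 340 and 380 nm signals together, so they cancel in the ratio.

You have also already made the checks that matter. Diffuse fluorescence argues against substantial trapping in organelles, 12 to 15 mM is a typical resting value for astrocytes, and matching responses and recovery suggest that both groups are equally healthy. Extra dye won't appreciably blunt the response as it can with calcium indicators, because SBFI binds weakly and sodium is far more abundant than the dye.

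For the coverslip average, I'd do the following:

1. Subtract background at each wavelength and calculate each cell's ratio, as you do now. Dim cells are the most sensitive to background errors, so their agreement with the bright ones is reassuring.
2. Convert to sodium and average the individual responses with equal weight. One large region drawn around the whole field would give the bright cells more influence.
3. Treat each coverslip as one observation, and record which culture it came from so that you can account for differences between preparations.

Exclude cells only on criteria fixed in advance, such as detachment, an unstable baseline or an abrupt loss of signal at both wavelengths, which usually means a leaky membrane. There's no need to change your loading protocol or revisit the recordings because of the brightness.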